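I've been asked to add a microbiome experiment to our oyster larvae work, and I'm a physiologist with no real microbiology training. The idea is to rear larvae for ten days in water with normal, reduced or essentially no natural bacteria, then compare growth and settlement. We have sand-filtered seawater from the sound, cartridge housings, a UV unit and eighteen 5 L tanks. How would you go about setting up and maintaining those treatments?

I'd give all tanks the same base water and add bacteria back, with six randomly placed tanks per treatment. Run the seawater through 5 and 1 µm cartridges, the UV unit, then a sterile 0.2 µm absolute-rated filter. Keep the UV on, because roughly a tenth of coastal bacteria can slip through a 0.2 µm membrane. Use that water alone for the lowest treatment, with 10% of the 1 µm water (drawn before the UV) for reduced, and use straight 1 µm water for normal. Each full change takes about 90 L.

Bacteria regrow within a day or two, and larvae and algae bring their own, so change the water daily and call the lowest treatment "depleted". Truly bacteria-free larvae need disinfected eggs and sterile flasks, which calls for a microbiologist's help.

Split one larval batch, rinsed in autoclaved seawater, at about five per mL. Use lids, 0.2 µm filtered air and equal rations of axenic algae if available. Give each treatment its own sieves, handle depleted tanks first, and bleach, neutralise and rinse equipment between uses.

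Run a three-day pilot, sending fixed samples from before and after changes for flow cytometry. Passage varies by filter and counts include UV-killed cells, so also count the base water fresh and after two days alone. If it regrows, add a 0.1 µm filter and recheck. If treatments converge, lower the stocking density or go to flow-through.

Record survival and shell length, and test settlement on identically conditioned shell, since biofilms cue it. Many oysters need two to three weeks to become competent, so time your ten days accordingly.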